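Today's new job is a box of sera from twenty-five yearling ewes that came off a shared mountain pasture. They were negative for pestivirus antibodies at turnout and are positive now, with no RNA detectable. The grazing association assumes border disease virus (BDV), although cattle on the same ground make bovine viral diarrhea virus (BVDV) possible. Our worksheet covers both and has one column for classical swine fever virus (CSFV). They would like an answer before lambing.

Neutralization can only tell me which of my test viruses is closest, so the choice of strains matters most. That single CSFV column means Alfort/187, a genotype 1 strain, and it cannot speak for the species. Sheep that have had a CSFV-related ovine pestivirus may show titers in the tens against genotype 1, the hundreds against BDV and the thousands against genotype 2. With our worksheet, I would simply confirm what the association already believes. Saving extra strains for high CSFV reactors would fail too, because there might be none.

First, I will arrange for Diepholz and Catalonia01, both genotype 2, to run beside Alfort/187 in the authorized laboratory. I want both because individual sera can react quite differently with them. The same run gets BVDV-1, BVDV-2, a reference BDV, a local BDV, and the ovine virus if anyone can supply it.

Second, all titrations go in parallel to endpoint, allowing for titers in the tens of thousands.

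Third, I will reduce each ewe's results to the highest titer per species, since averaging CSFV genotypes would dilute the signal. Then I calculate leading titer divided by runner-up. I need at least four, and agreement among the ewes, to name a closest match.

Fourth comes the report. BDV is probable only if it outranks genotype 2 as well. If genotype 2 stands fourfold or more above BDV and BVDV, I will report a suspected CSFV-related pestivirus and refer it to the veterinary authority. Even a genotype 2 titer above that against the ovine virus would not prove swine fever.

Finally, I need confirmation, because the evidence is narrow, specificity is unknown, and mixed exposure on shared grazing could blur things. A CSFV E2 blocking ELISA would only be supportive, and CSFV PCR in the 5′ untranslated region can cross-react. I will ask for placentas, fetuses and samples from weak lambs, and sequence any pestivirus RNA.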